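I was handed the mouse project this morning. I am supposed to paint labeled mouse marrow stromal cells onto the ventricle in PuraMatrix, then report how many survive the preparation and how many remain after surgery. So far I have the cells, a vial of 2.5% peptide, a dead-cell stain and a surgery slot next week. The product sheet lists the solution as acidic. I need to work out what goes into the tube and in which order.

Survival and retention readings both arise from how the peptide assembles around the cells. Salt starts that process gradually, and it probably has to finish on the heart to make a continuous coat.

That means I should resist correcting the pH. NaOH would produce compact clumps and increase cell death within minutes. I could sonicate the clumps and get good viability back, but then I would have a milky material that holds on glass and is nearly gone from the heart in an hour. Left alone, the cell mixture sits at pH 4–5, which stromal cells can bear for that long.

Here is my plan for a 100 µL batch.

1. I will sonicate the untreated stock, simply to thin it.
2. I need 0.8–1.0% final peptide, since less holds badly and 1.2% or more injures cells. Stock volume is final volume times target concentration divided by stock concentration, so 100 × 0.8 ÷ 2.5 gives 32 µL.
3. I will add 18 µL of 28% sucrose, making 50 µL at about 10% sucrose without starting gelation.
4. I will suspend about 1.25 million cells in 50 µL of Hanks' balanced salt solution.
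5. Once the heart is exposed, I will combine the two gently and spread the mixture dropwise. It stays pipettable for at least twenty minutes. A rat takes about 80 µL, so I must find the smaller volume that covers a mouse ventricle.

I cannot assume that mouse cells behave like rat or human ones. Before surgery, I will stain several concentrations alongside saline controls at 10 and 60 minutes. I will also stand a slide carrying 20 µL upright for five minutes and drop anything that runs. My final check will be finding labeled cells on the heart after an hour with the chest closed.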